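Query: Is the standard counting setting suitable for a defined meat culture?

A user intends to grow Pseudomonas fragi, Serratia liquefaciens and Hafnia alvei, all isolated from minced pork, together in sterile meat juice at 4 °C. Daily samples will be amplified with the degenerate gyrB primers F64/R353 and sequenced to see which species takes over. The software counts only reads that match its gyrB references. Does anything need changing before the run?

Check the membership of the mixture first: all three species are Proteobacteria, which yield only gyrB with F64/R353. Counting gyrB alone distorts profiles when Firmicutes such as Brochothrix or Carnobacterium are present, because these primers also amplify their similar gene parE, and dropping it costs some species most of their reads. Your culture has no such member, so there are no parE reads to recover. Leave the setting as it is, and report each species' gyrB count divided by the sample's total gyrB count.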